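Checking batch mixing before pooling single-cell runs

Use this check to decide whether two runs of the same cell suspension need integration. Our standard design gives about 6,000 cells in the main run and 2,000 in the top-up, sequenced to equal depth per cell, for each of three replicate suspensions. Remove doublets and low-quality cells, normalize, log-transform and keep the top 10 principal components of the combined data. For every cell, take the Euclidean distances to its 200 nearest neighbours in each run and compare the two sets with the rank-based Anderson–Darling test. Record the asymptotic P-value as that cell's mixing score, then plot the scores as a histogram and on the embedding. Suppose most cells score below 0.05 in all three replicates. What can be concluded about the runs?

Consider what this check would report for two identical runs. The main run has three times as many cells, so it is three times as dense everywhere. Its 200 nearest neighbours cover about 3.3% of that run, while the top-up's cover 10%. A sphere holding 200 main-run cells contains only about 67 top-up cells, so the top-up search must reach further.

In ten dimensions, distances grow roughly by the tenth root of three, or 12%, and by more if the effective dimension is lower. The spread within each set of distances is roughly 8 to 10%. The shift is therefore over one standard deviation, whereas 200 values per group can detect about 0.3. Nearly every cell should give a very small P-value without any batch effect. Equal sequencing depth does not help, and every replicate repeats the same imbalance.

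The asymptotic P-value is also imperfect, because distances selected by rank are not independent samples. Even with equal runs, variation in the cutoff radius can produce some excess of low values, but the density difference is the much larger problem here.

You cannot conclude that the runs differ or need integration, because perfectly mixed runs would give this result too. Instead, take one neighbourhood from the pooled cells and compare its distances by run, or test its composition against the expected 3:1 ratio. Alternatively, downsample the main run to 2,000 cells. Calibrate either version by shuffling run labels while preserving run sizes, and consider integration only if the real labels score clearly worse.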